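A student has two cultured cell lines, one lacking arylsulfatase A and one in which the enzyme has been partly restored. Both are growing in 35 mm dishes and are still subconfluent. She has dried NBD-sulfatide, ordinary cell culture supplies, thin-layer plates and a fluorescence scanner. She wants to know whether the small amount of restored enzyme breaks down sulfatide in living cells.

**How should she deliver the lipid?**

She should treat it like DNA. For each dish, she dissolves 5 nmol in 1.5 µL methanol, mixes in 1.5 µL FuGENE HD, and adds this to phenol red-free medium. Anionic sulfatide probably forms positively charged complexes with the reagent, which bind cells. Albumin, the usual carrier, delivers only a quarter to a third as much, so weak activity could go unseen. That advantage rests on limited evidence, so she should pilot both carriers, checking viability and uptake per milligram of protein.

**Which sample reveals turnover?**

The chase medium does, because most labeled products leave the cells. She loads for 6 hours at 37 °C, washes, and chases for 18 hours. She applies that medium to a conditioned C18 column, washes with 4 mM hydrochloric acid, elutes with chloroform/methanol (1:1), and dries the eluate. She runs the redissolved lipids beside standards in chloroform/methanol/acetic acid (190:9:1).

**Would a fatty acid band prove activity?**

No. Some deficient cells apparently deacylate sulfatide directly, so she should also look for NBD-galactosylceramide.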